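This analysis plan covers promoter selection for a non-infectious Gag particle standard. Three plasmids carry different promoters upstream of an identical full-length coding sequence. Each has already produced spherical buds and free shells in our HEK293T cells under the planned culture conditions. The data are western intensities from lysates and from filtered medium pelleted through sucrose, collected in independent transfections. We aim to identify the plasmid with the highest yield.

Pellet signal arises from any released Gag that passes the filter and crosses the sucrose. For an uncharacterized mutant, that can include unassembled material, and electron microscopy is needed before claiming particles. Here all three plasmids encode intact Gag and are known to produce shells in this system, so standard densitometry will suffice.

We will rank plasmids by pellet signal per culture, measured within the linear range. To distinguish expression from release efficiency, we will also report 100 × (test pellet/lysate) / (reference pellet/lysate), taking our current plasmid as the reference.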